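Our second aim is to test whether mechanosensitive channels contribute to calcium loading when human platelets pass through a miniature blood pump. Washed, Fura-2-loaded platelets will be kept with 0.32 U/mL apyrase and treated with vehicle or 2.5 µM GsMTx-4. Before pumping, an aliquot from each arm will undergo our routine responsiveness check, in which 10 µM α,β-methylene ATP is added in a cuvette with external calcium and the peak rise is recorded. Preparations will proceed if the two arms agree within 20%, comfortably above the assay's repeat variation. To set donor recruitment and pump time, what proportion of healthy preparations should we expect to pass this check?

The check reports calcium entry through P2X1, so the pass rate depends on whether that response is equal in both arms. P2X1 desensitizes easily to released ATP, but this much apyrase should protect it, and α,β-methylene ATP resists hydrolysis well enough for a rapid peak. External calcium is present. Donor differences and dye loading largely cancel within a split preparation, and repeat variation is below the limit. If GsMTx-4 affected only mechanosensitive channels, nearly everything should pass.

Where does the peptide actually go, though? It is amphipathic and partitions into the outer leaflet of the membrane, where it changes how the bilayer acts on embedded proteins. It does not need a selective binding site on Piezo1. At 2.5 µM it will be present throughout the platelet surface, including around P2X1, whose function is sensitive to its lipid surroundings and to cholesterol in particular. The absence of pump shear in the cuvette therefore does not guarantee that the peptide is inactive there.

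The readout also offers little buffering. P2X1 opens and desensitizes quickly, and the peak depends fairly directly on that brief influx. A near-maximal agonist dose would overcome weak competition, but not necessarily altered gating. Any inhibition would fall on the treated arm of every donor, so good precision would only make the failures more consistent. The few preparations that passed could be those least affected by the peptide.

My expectation is that only a minority of healthy preparations will pass, possibly very few, because GsMTx-4 itself lowers the P2X1 peak by more than 20%. This is a mechanistic inference held with moderate confidence, and it does not support an exact percentage. Before booking recruitment or pump time, run the paired check on three or four donors. If the reduction appears, qualify preparations on the vehicle arm alone, and recognize that reduced calcium loading in the pump could partly reflect P2X1 inhibition.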